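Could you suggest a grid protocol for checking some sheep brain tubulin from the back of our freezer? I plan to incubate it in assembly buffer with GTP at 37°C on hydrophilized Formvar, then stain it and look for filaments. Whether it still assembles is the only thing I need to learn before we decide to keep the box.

Go ahead with unblocked grids. The tendency of growing microtubules to cling to Formvar is a problem when contacts with an adsorbed sample are scored as binding, which is when repeated blocking and a latex bead reference earn their place. You are checking assembly alone, so that clinging simply gathers the filaments for you. Incubate for your customary time, rinse in warm buffer, stain immediately, and survey several grid squares. If you readily find long, well-formed microtubules, keep the box.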